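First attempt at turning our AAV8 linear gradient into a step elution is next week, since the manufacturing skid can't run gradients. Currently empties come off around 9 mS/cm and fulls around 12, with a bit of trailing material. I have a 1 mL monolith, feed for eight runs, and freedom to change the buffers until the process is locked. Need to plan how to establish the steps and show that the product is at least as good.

I'd use a wash to remove empties, an elution just strong enough to release fulls, and a strip for the trailing material. In your current buffers, start near 9.5 mS/cm for the wash and 12.5 for elution, followed by 1 M salt. Expect to adjust downward, since a long hold elutes capsids at lower conductivity than their gradient apex. Load at the intended manufacturing capsids per mL.

Settle magnesium before setting the steps. Your tail may include fulls with an exposed VP1 N-terminus. On a quaternary amine monolith at pH 9, 10 mM MgCl2 can resolve these as a late peak, while without magnesium they largely overlap normal fulls. Don't assume 2 mM is enough.

Use run 1 for the reference gradient, collecting fractions. In run 2, repeat it with 10 mM MgCl2 in the running buffers but none in the feed diluent. Adopt this if separation improves, shifting all conductivities to match the new peaks. In run 3, climb from 8 to 14 mS/cm in 0.5 mS/cm steps of about 10 column volumes (CV). Follow A260/A280, roughly 0.6 to 0.7 for empties and 1.3 to 1.4 for fulls, but exclude the late peak by position, since it can contain both. Choose the highest wash that loses little genome and the lowest elution that recovers most fulls, because overshooting pulls the potentially less potent tail into your pool.

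Run 4 tests those steps, with a 15 to 20 CV wash and 10 CV elution. Use runs 5 and 6 to shift both buffers up and down by manufacturing's tolerance, perhaps 0.3 mS/cm, pairing high conductivity with 0.1 lower pH and vice versa. Runs 7 and 8 confirm the final settings. If the window is too narrow at run 4, try a lower load and repeat the staircase. Failing that, sacrifice some fulls in the wash.

Set acceptance criteria beforehand, then compare step and gradient pools for vg recovery, percent full by AUC or mass photometry, aggregates, residual host protein and DNA, and potency per vg. Neutralize promptly and test potency in the same buffer on the same plates. Run each pool on an analytical gradient with 10 mM MgCl2 too, since a step peak looks sharp whatever it contains, and keep washes and strips for mass balance.

Before locking, specify buffers by weight, pH and conductivity at a stated temperature, and check the skid's meter and holdup volume against yours.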